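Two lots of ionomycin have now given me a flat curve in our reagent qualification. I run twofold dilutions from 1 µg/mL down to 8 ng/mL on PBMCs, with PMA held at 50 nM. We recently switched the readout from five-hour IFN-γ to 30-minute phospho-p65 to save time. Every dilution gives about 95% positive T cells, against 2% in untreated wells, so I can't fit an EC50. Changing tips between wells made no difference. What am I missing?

Your PMA is almost certainly saturating the readout. At 50 nM it drives p65 phosphorylation through PKC without ionomycin, whereas IFN-γ needs the calcium signal too. Both lots may be fine.

1. Confirm with vehicle, PMA alone, ionomycin alone and both. About 95% positive with PMA alone settles it.
2. For a fast assay, titrate ionomycin without PMA and read calcium flux with Indo-1 or Fluo-4 in calcium-containing buffer. NFAT nuclear translocation at 30 minutes also works if you have imaging.
3. Otherwise, return to five-hour IFN-γ, which preserves your existing acceptance limits. Lowering PMA might reveal an ionomycin effect on p65, but probably with too narrow a window for qualification.

Run a previously qualified lot alongside, and keep serum and cell density constant, since albumin binds ionomycin and shifts the EC50.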